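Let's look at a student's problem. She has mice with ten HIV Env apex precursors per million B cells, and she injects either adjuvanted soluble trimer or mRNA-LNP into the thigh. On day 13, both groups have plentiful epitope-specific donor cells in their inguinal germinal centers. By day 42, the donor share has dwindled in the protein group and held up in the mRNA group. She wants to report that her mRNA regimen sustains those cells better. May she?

You might hesitate when you hear that a soluble trimer went into muscle. When would that worry be justified? Apex trimer in Sigma adjuvant can barely recruit rare precursors by that route, so a blank result may conceal a perfectly usable protein. Faced with such a blank, you would give the same dose intraperitoneally and look in the spleen before judging it.

Now recall her day 13 samples. The donor cells were there, in quantity, and they recognized the right epitope. Her formulation plainly primes from muscle. She has no failed priming to explain, and moving to the abdomen would only introduce another route and another tissue.

So she carries on with the ordinary analysis. For each mouse, she divides donor germinal center cells by all germinal center B cells. She compares the groups at both times, treating the mouse as the replicate, and tests whether the change over time differs between them. If it does, she may report better persistence with this intramuscular mRNA regimen. She should keep the word regimen, because effective dose and antigen presentation differ too.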